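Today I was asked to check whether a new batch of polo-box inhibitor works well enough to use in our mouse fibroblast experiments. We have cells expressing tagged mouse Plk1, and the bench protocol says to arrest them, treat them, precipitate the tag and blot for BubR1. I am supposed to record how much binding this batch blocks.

I should measure phosphorylated, self-primed PBIP1/CENP-U, and run a verified inhibitor-resistant, binding-competent bait alongside to expose indirect losses. BubR1 can drop by a third to over half without competition, nocodazole and okadaic acid notwithstanding, probably because its priming kinase, Cdk1, slows when Plk1 is inhibited. I will record 1 − (treated/vehicle), using background-subtracted phospho-PBIP1 per unit of bait, provided the shifted band survives in the input. Other groups' findings vary, so I must check that the resistant bait actually keeps PBIP1 in mouse cells.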